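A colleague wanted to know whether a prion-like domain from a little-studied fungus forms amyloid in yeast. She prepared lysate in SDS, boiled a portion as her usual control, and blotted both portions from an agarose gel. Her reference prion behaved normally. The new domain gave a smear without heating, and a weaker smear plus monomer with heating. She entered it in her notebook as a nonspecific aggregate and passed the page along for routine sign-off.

That entry would discard a likely amyloid. It assumes that real amyloid must dissolve completely in boiling SDS, which describes familiar yeast prions but need not describe a new domain. Resistant amyloids may dissolve only partly, and some produce no smear at all until they are boiled.

She should treat the boiled lane as a measurement in its own right and accept a polymer smear in either lane as evidence. First, she should verify that the reference prion collapsed to monomer after the same treatment, about 7 minutes in boiling water. If so, poor heating cannot explain her remaining smear, and the entry should read "heat-resistant amyloid, awaiting confirmation."

Confirmation matters because this behavior is thinly documented and SDS resistance does not establish structure. She should check that assemblies in the cells both bind thioflavin T and withstand 10 minutes of 10% 1,6-hexanediol with a permeabilizing agent. I would also revisit any domains she rejected earlier, particularly those with an empty unheated lane.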